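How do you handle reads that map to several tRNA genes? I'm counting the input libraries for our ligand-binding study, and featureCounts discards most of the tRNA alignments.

I count tRNA families rather than individual genes, since many copies have identical mature sequences. featureCounts discards multimappers by default.

- For a quick fix, use -M --fraction with -Q 0, then sum by anticodon. Make sure the aligner reports all hits (in STAR, raise --outFilterMultimapNmax to 100).
- For final counts, collapse identical GtRNAdb mature sequences, add CCA and include mitochondrial tRNAs. Align with Bowtie2 --very-sensitive-local to tolerate modification-induced mismatches, and count each read once, by anticodon where isodecoders are ambiguous.
- For dedicated tRNA libraries, mim-tRNAseq handles clustering and modifications for you.

Treat inputs and pulldowns identically, and avoid MAPQ filtering, which removes these reads again. Modifications also stall reverse transcription, so enrichment within a family is more trustworthy than abundance between families.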